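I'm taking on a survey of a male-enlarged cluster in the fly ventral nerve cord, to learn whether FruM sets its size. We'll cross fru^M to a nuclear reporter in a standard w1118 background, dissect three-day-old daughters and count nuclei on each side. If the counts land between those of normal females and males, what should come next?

An intermediate result would rest on just one pairing of alleles. A partial effect in a heterozygote can reflect the limits of that pairing as easily as the limits of the gene, and one genotype can't distinguish them.

Mine would be fru^M/+. In the brain, that combination specifies Tk-GAL4 neurons incompletely, while fru^M/fru^4-40 specifies them fully with no more FruM-producing copies. This is unexplained and established for only that class, so for my cluster it's a suspicion. Still, I might be underrating fru and chasing doublesex needlessly.

Next, then, I'll vary the second allele. I'll breed the fru^4-40 deficiency into the reporter line and count both kinds of fru^M female beside normal females and +/+, +/fru^4-40 and fru^M/fru^4-40 males. The hypomorphic fru^FLP can't substitute for the deficiency. Recovery over fru^4-40 would implicate the allele combination, and a lasting gap would justify testing doublesex.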